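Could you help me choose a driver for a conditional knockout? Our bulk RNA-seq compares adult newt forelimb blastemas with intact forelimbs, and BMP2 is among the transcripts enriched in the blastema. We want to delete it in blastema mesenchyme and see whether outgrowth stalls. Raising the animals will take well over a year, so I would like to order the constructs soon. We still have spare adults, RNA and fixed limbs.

Find out which cells make the transcript before choosing a driver. Newt erythrocytes are nucleated, express BMP2 and gather in adult blastema vessels. They could produce your enrichment, in which case a mesenchymal knockout would miss its source.

1. Run BMP2 RT-qPCR on whole blood beside your stored RNA.
2. If blood is positive, repeat on purified erythrocytes, confirming purity by microscopy. Include reactions without reverse transcriptase, since these cells carry genomic DNA.
3. Perform in situ hybridization at the stage you sequenced, with negative controls for autofluorescence. Identify red cells and vessel walls, because a nuclear stain labels erythrocytes too.

Let the sections decide the construct. Clear signal in mesenchyme outside vessels supports your intended driver. Signal mainly in erythrocytes calls for rethinking the target, and signal in both means your knockout would leave one source intact. Red cell BMP2 might be functional, although no requirement for regeneration has been shown.

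The evidence comes from one newt species and other labs' results are mixed, so confirm the source in your colony before ordering.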